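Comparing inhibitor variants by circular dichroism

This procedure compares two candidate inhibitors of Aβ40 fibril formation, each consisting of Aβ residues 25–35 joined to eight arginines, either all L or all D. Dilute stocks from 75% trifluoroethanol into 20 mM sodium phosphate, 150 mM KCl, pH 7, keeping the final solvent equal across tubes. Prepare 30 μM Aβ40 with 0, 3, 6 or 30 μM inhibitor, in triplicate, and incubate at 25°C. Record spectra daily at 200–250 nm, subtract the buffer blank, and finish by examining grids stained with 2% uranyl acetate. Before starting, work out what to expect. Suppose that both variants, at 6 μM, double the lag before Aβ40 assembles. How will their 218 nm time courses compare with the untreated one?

I picture an Aβ40 molecule arriving in buffer. It starts largely disordered, waits through the lag, then joins a β-sheet and deepens the negative signal at 218 nm. Any structure favoured by concentrated trifluoroethanol should relax on dilution, and the residual solvent is matched across tubes.

The inhibitor beside it is also chiral, though, and a buffer blank leaves its signal in. Could the D variant cancel Aβ's signal and fake a difference? At 6 μM, its 19 residues give 114 μM residues against 1,200 μM from Aβ40. Even fully folded into sheet, it would contribute roughly a tenth of the final amplitude, and less while disordered. That can shift a baseline or plateau, but cannot hide the transition. At 30 μM the ratio approaches half, so there I would want inhibitor-only spectra.

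Later, the molecule may sit in a clump that settles out of the beam. That could distort late amplitudes, but should matter little for onset if I resuspend consistently.

I expect both 6 μM traces to stay near baseline about twice as long as the untreated one, then become more negative at similar times, within the resolution of daily readings. The L trace may finish slightly more negative than the D trace, which would not indicate different potency.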